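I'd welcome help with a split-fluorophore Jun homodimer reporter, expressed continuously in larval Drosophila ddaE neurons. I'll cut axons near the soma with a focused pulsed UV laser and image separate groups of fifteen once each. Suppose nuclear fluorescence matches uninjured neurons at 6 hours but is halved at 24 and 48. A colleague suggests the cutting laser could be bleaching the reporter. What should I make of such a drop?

Bleaching deserves consideration because the cut is close to the soma, where scattered ultraviolet light could reach the nucleus. To explain the result, however, it would have to destroy about half the fluorophore. That loss would be immediate and would then recover as fresh reporter was made. Here the signal is normal at 6 hours and falls later, which is the opposite pattern. Each group is imaged only once, so cumulative imaging bleaching is excluded too.

A more relevant issue is what the reporter measures. Split fluorophores were developed to detect association in cultured cells, and once the halves assemble they are effectively locked together. Following a decrease therefore relies on old complexes being removed or diluted. These neurons do not divide, so dilution by division is unavailable, and the fall must come mainly from protein turnover or redistribution. The signal cannot time the separation of existing dimers. Still, with continuous synthesis and degradation, reduced pairing would lower the pool after a lag, and an unchanged signal at 6 hours followed by a lower plateau fits that behaviour.

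The remaining alternative is a general fall in transgene expression or neuronal health. This would have to be substantial and sustained for two days. Axotomised ddaE neurons normally survive and regenerate, often by converting a dendrite after a proximal cut, so general collapse is unlikely. An intact nuclear fluorescent protein under the same driver would check for altered expression or nuclear swelling.

The drop should be read as a real, delayed response to injury, and bleaching can be set aside. The likeliest meaning is that fewer Jun reporter homodimers form and accumulate, perhaps because Jun is diverted to partners such as Fos or is degraded faster. Staining for the tagged Jun would distinguish less pairing from less protein. The result would not show that existing dimers come apart, and the underlying change could begin before 6 hours.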